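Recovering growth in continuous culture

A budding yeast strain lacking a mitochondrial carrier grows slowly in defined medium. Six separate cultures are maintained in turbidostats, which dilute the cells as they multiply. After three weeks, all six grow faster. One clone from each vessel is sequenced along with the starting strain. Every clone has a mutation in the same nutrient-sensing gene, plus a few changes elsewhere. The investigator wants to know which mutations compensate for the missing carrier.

A turbidostat rewards faster growth in healthy cells too, so even a gene hit in every vessel may reflect adaptation to the apparatus or medium. Evolve independent wild-type cultures under identical conditions, then sequence their clones and their unselected parent. Subtract each parent's variants and compare the backgrounds by gene. Treat genes hit in both as probable general adaptations. Group the mutant-specific changes by pathway, because suppressors may affect a different gene in each clone. Favor pathways that could offset the missing carrier, and confirm candidates by rebuilding them in the unevolved mutant.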